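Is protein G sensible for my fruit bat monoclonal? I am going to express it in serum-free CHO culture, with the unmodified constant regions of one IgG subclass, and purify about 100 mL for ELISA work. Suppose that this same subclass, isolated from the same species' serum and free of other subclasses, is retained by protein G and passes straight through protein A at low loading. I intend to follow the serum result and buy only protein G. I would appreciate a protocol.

Yes, protein G is sensible. Serum results can mislead when they describe total IgG, or show only a preference, and someone takes them to mean that a particular recombinant antibody cannot use the other resin. Black flying fox IgG1 is the example to remember: the recombinant antibody purifies on either resin, although serum IgG from its family can favour protein G.

Your premise leaves no such gap. It concerns the very subclass you will express, with no others mixed in, so it describes the same Fc. That Fc also fails to stay on an underloaded protein A column, which goes well beyond binding it somewhat less tightly. You can follow the serum result and purify in the ordinary way.

1. Centrifuge the culture and filter the supernatant, reserving a little for a gel.
2. Choose a protein G bed with capacity comfortably above the amount of antibody you expect from 100 mL.
3. Equilibrate it with about five column volumes of phosphate-buffered saline.
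4. Apply the supernatant slowly and collect everything that runs through. Keep this cold until you know where the antibody went.
5. Rinse with about ten column volumes of the same buffer, or until no more protein washes off.
6. Release the antibody with 100 mM glycine, pH 2.7. Collect small fractions and neutralise them immediately with concentrated Tris to limit acid damage.
7. Combine the peak fractions, dialyse into storage buffer and determine the concentration from absorbance at 280 nm.
8. Compare the starting material, unbound fraction and product on a reducing gel. You want heavy and light chains at roughly 50 and 25 kDa in the product, with little heavy chain left unbound.
9. Confirm intact IgG by size exclusion, then titrate it against antigen.

Buy the protein G alone and skip the two-resin comparison.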